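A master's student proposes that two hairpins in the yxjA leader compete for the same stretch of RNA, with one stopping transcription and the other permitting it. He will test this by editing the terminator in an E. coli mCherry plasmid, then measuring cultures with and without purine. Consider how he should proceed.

Why not swap every shared pair across the stem? That leaves this switch on, despite unchanged complementarity and GC content. The terminator itself is probably impaired, though how remains unsettled.

What must precede rejecting his model over a bright mutant? He should remove the aptamer, upstream antiterminator strand included, from mutant and parent. If only the parent is dim, the edited terminator leaks.

What should he build? He should make one, two and three cumulative swaps from each end of the overlap, and stop at the fewest that keep mCherry low in both media.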